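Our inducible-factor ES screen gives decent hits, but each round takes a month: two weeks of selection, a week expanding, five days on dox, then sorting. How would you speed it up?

I'd shorten selection, expand during it, freeze a large uninduced bank, and try a shorter induction. That should bring a new library down to about two weeks, and a repeat screen to a week or so.

Two weeks of selection is usually more than you need. Puromycin at 1 to 2 µg/ml, started 48 hours after delivery, generally clears mouse ES cells in three or four days, and blasticidin takes five to seven. Confirm the dose with a kill curve, and stop once the untransduced control is dead. If you use G418 or hygromycin, consider changing markers in the next library. With piggyBac, allow seven to ten days after transfection for unintegrated plasmid to dilute out. If you currently deliver rtTA each time, make a stable rtTA parent line.

Most of the expansion week can go if you start with more cells and move to larger dishes under selection. Aim for 500 to 1,000 independent integrants per factor and keep that coverage at every split. With lentivirus, scale up cell number while keeping infection around 20 to 30%, so most cells carry one factor.

Banking is the biggest saving if you reuse the library. Freeze ten to twenty vials straight after selection, each with at least 1,000 viable cells per construct, and allow two or three days of recovery before dox. Check barcode representation and induction on one thawed vial.

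Shorter induction saves up to four days and may recover hits. In mouse ES cells in serum/LIF, potent factors change the transcriptome within a day, and their cells then dwindle through slower division and death. For an RNA readout in those conditions, harvest at about 24 hours, adding day 3 for slower factors. A sorting marker can lag behind the RNA, and later markers may need all five days. Run the fast schedule once with sorts on days 1, 3 and 5, and see when your known hits return, keeping any that appear only early. If they are weak throughout, check induction and go back to slightly longer selection.

If you must keep the long protocol, start a new batch every week or two, which gives you results more often without changing the assay.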